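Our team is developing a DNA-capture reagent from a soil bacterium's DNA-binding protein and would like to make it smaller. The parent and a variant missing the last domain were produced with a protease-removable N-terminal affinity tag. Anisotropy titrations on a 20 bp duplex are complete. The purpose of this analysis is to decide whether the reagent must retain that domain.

Remove the tag from both parent and variant, and repeat the titrations before ranking them. Clear each preparation of protease, released tag and remaining fusion. Although the tag is identical, it may hinder a surface on which only the variant relies, leading us to reject a usable reagent. Where cleavage fails, compare an N-tagged pair with a C-tagged pair.

Run every protein on GC-matched duplexes of 20, 40 and 60 bp, at around 1 nM labelled DNA in a common buffer. This guards against the opposite mistake of discarding a domain whose benefit emerges only on longer fragments.

Express the cost of deletion as R = KD(variant)/KD(parent). For each duplex, divide tagged R by untagged R, and flag a tag effect when the quotient differs from one beyond replicate uncertainty. Such effects are possible, but their frequency has not been established. Also check whether the variant's oligomeric state has changed.

Base the design on untagged R across lengths. Record the domain as contributing if affinity falls, and as indispensable only if binding is absent under every tagging and length condition.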